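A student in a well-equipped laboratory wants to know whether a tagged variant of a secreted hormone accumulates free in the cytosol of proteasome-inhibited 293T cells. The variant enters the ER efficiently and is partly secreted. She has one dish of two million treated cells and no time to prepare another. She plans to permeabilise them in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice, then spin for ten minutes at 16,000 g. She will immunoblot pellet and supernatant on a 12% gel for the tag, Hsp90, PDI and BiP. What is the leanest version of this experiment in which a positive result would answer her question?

Digitonin fractionation works cleanly for a protein that is either soluble in the cytosol or held in a large organelle. The cholesterol-rich plasma membrane opens, the ER stays sealed, and the spin separates the two. A secreted hormone also occupies other places, so I need to ask what else could put tag in her supernatant.

ER rupture is the obvious route, and she has covered it. PDI and BiP are soluble luminal proteins that would escape too, while Hsp90 shows that the cytosol was released. Mild digitonin on ice is reasonable, and I see no reason to spend her only dish on a titration.

But the hormone travels onward in transport vesicles, where those ER residents are scarce. Small carriers could escape permeabilised cells and remain suspended at 16,000 g, giving a tag-positive, PDI-negative, BiP-negative supernatant with no free hormone in it. Her markers would miss this. An ultracentrifuge spin would remove the carriers, along with large aggregates, without using more cells. Protease protection would address enclosure too, but would require further aliquots and controls.

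Then there is hormone already outside the cells. Residual medium or surface-bound material would survive either spin and also lack ER markers. Washing reduces it, and a matched half without digitonin measures what remains. A million cells per half should suffice for a tag blot, and halving the volume preserves her detergent-to-cell ratio. Untreated cells would be needed to attribute the pool to inhibition, but not to establish its presence.

She should split the washed cells into 50 µl halves, with and without digitonin, then follow her planned spin by clearing both supernatants at 100,000 g for an hour at 4°C. Blot as planned. Digitonin-dependent tag in the cleared supernatant, with Hsp90 but without PDI or BiP, would make me reasonably confident of a free cytosolic pool.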